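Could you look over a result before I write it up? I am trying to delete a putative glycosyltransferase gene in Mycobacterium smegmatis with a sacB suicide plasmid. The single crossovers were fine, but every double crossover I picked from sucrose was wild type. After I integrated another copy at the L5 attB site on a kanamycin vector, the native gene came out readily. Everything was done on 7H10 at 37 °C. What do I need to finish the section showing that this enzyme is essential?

You need to try taking that second copy away, because your null could still be healthy. To reach your plates, a mutant had to arise, compete with wild-type siblings and survive sucrose. The extra copy could have helped with any of these without being needed for growth.

Start with the merodiploid whose native deletion you have confirmed. Electroporate one aliquot with an empty L5 vector conferring hygromycin resistance, and another with an equal amount of that vector carrying your gene. Plate on 7H10 with hygromycin alone at 37 °C, and wait for slow growers. Patch for kanamycin sensitivity, since doubly resistant colonies probably kept the gene. Check candidate nulls by PCR and Southern blot for any intact copy, then compare verified swaps per microgram.

Similar yields mean the enzyme is dispensable under these conditions, and you have your knockout. Swaps with only the gene-carrying vector support essentiality. Sequence very rare nulls for suppressors. If both vectors fail, turn to regulated depletion.

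For now, report your counts and say only that recovering the deletion required a second copy.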